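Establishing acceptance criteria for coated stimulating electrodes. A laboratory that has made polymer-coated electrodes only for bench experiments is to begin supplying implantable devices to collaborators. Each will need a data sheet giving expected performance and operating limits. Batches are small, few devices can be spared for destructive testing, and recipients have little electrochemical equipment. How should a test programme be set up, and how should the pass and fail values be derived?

Test every device non-destructively, and reserve destructive tests for witness samples coated and sterilised with each batch. Each device needs microscopy, continuity and insulation checks, impedance spectroscopy, cyclic voltammetry and voltage transients at the intended pulse width. Use witnesses for adhesion, ageing and prolonged pulsing, confirming periodically on a finished device. Validate sterilisation, cytotoxicity and endotoxin levels before first supply.

Base data sheet values on sterilised, rehydrated samples. Drying and ethylene oxide can lower the injection limit of PEDOT/PVA-taurine hydrogels even when charge storage looks unchanged. Other coatings may differ, so pulse-test witnesses before and after.

Derive functional limits from the collaborators' required charge, stimulator compliance and implant duration. Derive consistency limits from at least three batches, provisionally the mean plus or minus three standard deviations. Devices must pass both, and deliberately defective samples should fail.

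State operating limits as current, pulse width and frequency. Start at no more than half the post-sterilisation saline injection limit, pending implanted measurements, which may be considerably lower. Include a simple saline impedance check for recipients.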